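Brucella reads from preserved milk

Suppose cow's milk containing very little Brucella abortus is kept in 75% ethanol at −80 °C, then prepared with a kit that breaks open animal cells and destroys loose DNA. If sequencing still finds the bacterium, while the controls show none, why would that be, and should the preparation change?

This is expected. After such storage and HostZERO depletion, a few tens of cells per mL remain detectable. The reason is unsettled: the bacteria may go on shielding their DNA, or many may leak while some still lose less than host cells do. Finding reads neither distinguishes these explanations nor demonstrates good recovery.

Switching to total extraction risks drowning the signal in bovine sequence. Continue sequencing blanks, as experience shows that kit DNA can imitate Pseudomonadaceae gains. Pilot any new target, and keep depleting for scarce Brucella.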